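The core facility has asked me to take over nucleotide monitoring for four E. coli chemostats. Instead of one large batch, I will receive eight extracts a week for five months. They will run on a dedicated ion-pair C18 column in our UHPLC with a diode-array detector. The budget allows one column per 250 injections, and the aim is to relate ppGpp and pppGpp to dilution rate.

By weeks four to six, ppGpp could already be splitting, probably from accumulated metals, and I could mistake lost area for physiology. If the column tolerates it, I will flush with 50 mM EDTA, pH 8.0, about every 20–25 injections, with 5% acetonitrile before and after, then restore ion pairing. Onset on this hardware is uncertain, so every tenth injection will be a ppGpp standard. Washing cannot guarantee sensitivity, either. If extracts spiked at chemostat levels give no usable peaks, I will quantify ppGpp and pppGpp in a separate anion-exchange run.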